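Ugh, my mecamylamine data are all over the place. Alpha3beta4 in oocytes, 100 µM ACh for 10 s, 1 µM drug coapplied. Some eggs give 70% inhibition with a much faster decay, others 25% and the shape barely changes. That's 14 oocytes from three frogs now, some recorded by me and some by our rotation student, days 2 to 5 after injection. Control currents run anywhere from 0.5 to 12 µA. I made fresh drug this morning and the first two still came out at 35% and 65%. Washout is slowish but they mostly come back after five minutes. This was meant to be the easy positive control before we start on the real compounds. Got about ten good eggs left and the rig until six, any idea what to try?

My first suspect is that 24-fold range of currents. Big responses bring clamp error and more calcium-activated chloride current, both of which distort block and decay. Next is perfusion differing between runs or operators, because mecamylamine block develops after opening, so peak inhibition depends heavily on solution arrival.

Before using another egg, remeasure inhibition at the end of the 10 s pulse and plot it against control amplitude, marked by operator. If the scatter collapses, measuring the peak was the problem. A trend with amplitude implicates expression, while a split by operator or rise time implicates perfusion.

This afternoon, use eggs giving 0.5 to 3 µA and replace calcium with 1.8 mM barium. Hold them all at −70 mV and watch the actual voltage during the response, since block is voltage dependent. Fix the flow and egg position, get two controls within 10%, and use only the first drug exposure, because trapped blocker carries over. Pulsing ACh during the wash helps release it.

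If four eggs still disagree, apply 30 µM ACh until the current settles, then add mecamylamine for 30 to 60 s and measure steady block against an ACh-only run. For a simple positive control, 10 µM should remove nearly all the late current. Next batch, inject less RNA at a fixed subunit ratio.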